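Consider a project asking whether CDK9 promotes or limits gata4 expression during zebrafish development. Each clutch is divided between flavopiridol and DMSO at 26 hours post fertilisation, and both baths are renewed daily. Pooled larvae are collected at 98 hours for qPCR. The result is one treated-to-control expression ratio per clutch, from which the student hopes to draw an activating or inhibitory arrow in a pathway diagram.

An endpoint mRNA level arises from synthesis and decay in an animal that has been adjusting to the drug since dosing began. Flavopiridol first lowers polymerase II Ser2 phosphorylation. By about four days of age, that signal can recover despite renewed baths, while Cdk9 rises and gata4 passes from low to high. The arrow you draw therefore depends on when you look.

It follows that activity must be measured. Let P be phospho-Ser2 divided by total polymerase II, and define two ratios using same-age siblings:

A(t) = P in treated larvae / P in controls

R(t) = normalised gata4 in treated larvae / normalised gata4 in controls

R can describe low activity only when A is clearly below one. That condition is insufficient, because transcripts can rebound under sustained inhibition, so t must also be early.

Hence, measure both ratios within the first few hours, then at intervals through 98 hours. At the earliest clearly inhibited times, R below one suggests activation by CDK9, and R above one suggests repression. Treat later reversals as possible compensation.

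Evidence for recovery is limited and comes from whole larvae, so establish your own timing, and check the arrow genetically with protein loss verified.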